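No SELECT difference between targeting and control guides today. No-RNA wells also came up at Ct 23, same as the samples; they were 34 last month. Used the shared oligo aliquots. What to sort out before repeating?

Sort out the no-RNA signal first. The likeliest cause is carryover of old SELECT product into a reagent, with the shared oligos the main suspect. Going from Ct 34 to 23 means roughly 2,000 times more background, enough to hide any difference, so today's run says nothing about your guides.

1. Check today's melt curves, and run a few wells on a 3 to 4% gel away from your setup bench. A blank product matching the real one suggests carryover or RNA-independent ligation. A shorter product suggests primer dimer, which calls for fresh primers at about 200 nM.

2. Run one qPCR plate without the SELECT steps. Compare water blanks using old and fresh qPCR primers and mix, then add each old component singly to the fresh mix at its usual final amount: up oligo, down oligo, buffer, dNTPs, enzymes and water. Whatever comes up early is suspect. Note that unligated oligos can give some late signal, so compare against fresh ones.

3. Alongside, run full no-RNA reactions with and without ligase. Signal that needs ligase points to RNA-independent ligation or contaminating template RNA, such as a synthetic standard. Check whether the shared oligos were remade at the wrong concentration, as the usual amount is 40 nM each, and use fresh dilutions.

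4. Replace the cheap reagents regardless, and order new oligos today if the master stocks have been opened near PCR products. Make your own single-use aliquots and warn the other users.

5. Clean the bench and pipettes with 10% bleach followed by water, use filter tips, and never open finished plates where you set up. If fresh reagents still give early blanks, move to another room with different pipettes.

Repeat once the blanks are back near 34, or at least five cycles later than your samples. Your RNA is probably reusable, but take an unopened aliquot if possible, and include a nearby unmethylated A to normalise input.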